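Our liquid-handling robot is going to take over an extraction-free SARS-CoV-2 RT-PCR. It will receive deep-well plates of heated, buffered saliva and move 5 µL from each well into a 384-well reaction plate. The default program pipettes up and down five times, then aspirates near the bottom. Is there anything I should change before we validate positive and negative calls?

Those five strokes would lift sediment just before aspiration. In heated, buffered saliva spiked with inactivated SARS-CoV-2, mixing at that moment delays threshold cycles and turns some positives negative. Delete the strokes, pause for at least five minutes after mixing in the buffer, and raise the tips to draw only supernatant.

Results differ between labs, so run portions of the same spiked salivas through both programs, in replicate on one plate, looking for later or missing signals with mixing. Settling prevents only some misses, so program the pause and report negatives as not excluding infection.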